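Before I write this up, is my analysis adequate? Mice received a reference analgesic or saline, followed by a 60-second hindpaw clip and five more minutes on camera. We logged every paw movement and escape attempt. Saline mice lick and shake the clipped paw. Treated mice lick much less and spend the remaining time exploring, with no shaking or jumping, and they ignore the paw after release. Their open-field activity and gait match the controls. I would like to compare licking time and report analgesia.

Your treated mice spend their spare time exploring, with no shaking, and that settles how to read the drop in licking. Reduced licking is misleading when a stronger response sends the mouse into paw shaking, which probably leaves it less opportunity to lick. Such animals also tend to go on licking once the clip is gone. Your log covers both possibilities and shows neither. Normal gait and activity also make sedation or weakness an unlikely explanation.

Go ahead with the comparison you planned. Total the seconds of licking during the clip for each mouse, and treat the mouse as the experimental unit. Compare the groups with Welch's t test, or use a rank-based test if many values sit at zero. Show the individual points and give the group difference with a confidence interval.

You can describe the result as analgesia in the sustained pinch assay. Include the observations you already have on shaking, recovery and movement, so that readers can see why less licking means less pain here. No rescoring is needed.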